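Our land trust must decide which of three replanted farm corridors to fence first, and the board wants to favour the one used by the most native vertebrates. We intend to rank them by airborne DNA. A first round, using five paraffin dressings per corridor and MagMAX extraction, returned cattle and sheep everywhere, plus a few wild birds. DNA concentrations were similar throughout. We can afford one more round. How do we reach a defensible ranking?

Hold off ranking, because your workflow probably misses much of the wildlife. Livestock show up even with weak methods, and DNA concentration is no guide to richness.

1. Replace both collector and kit. Use dry sterile cotton gauze with DNeasy Blood & Tissue, lysing whole pieces for one hour without bead beating. This may yield twice as many taxa as even a good paraffin workflow, whereas keeping MagMAX would probably forfeit the gain. Don't try adhesive seals, which produce persistent off-target amplification.
2. Expose at least fifteen 7.5 cm squares per corridor on clean steel rings over the same two days, then store them at −20°C. Five can miss half the detectable taxa or more.
3. Amplify with both human-blocked mammal primers and general vertebrate primers. Dropping either could lose about a third of your list.
4. Set domestic and introduced species aside, and compare accumulation curves at equal effort.

The recommendation has had little testing across habitats, so add some size-matched paraffin collectors as a check. If the curves are still climbing, tell the board the order is provisional and that undetected species may be present.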